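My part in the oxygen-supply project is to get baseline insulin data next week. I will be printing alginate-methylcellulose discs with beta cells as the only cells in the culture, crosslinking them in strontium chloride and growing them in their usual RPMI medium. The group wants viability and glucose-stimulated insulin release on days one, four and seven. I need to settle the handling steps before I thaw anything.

Going from strontium straight to RPMI rings a bell. Printed Scenedesmus treated that way for co-culture appears healthy at first, then fails to grow and has no measurable photosynthetic yield by the fourth day. Those constructs need five minutes in the algae's TRIS-phosphate medium right after crosslinking.

Is there anything in my plates for that step to protect? These discs hold beta cells, and there are no algae in the ink or elsewhere in the well. The soak exists for the algae's sake, so here it would be an extra medium change with no purpose.

My effort is better spent on getting the same cell number into each disc and keeping their time outside the incubator short. I will print enough for separate viability and secretion samples at each time point, and prepare the low- and high-glucose solutions ahead of the assays.

The handling stays as usual. The discs get ten minutes in 70 mM SrCl₂, I aspirate the bath, and they go directly into their RPMI medium.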